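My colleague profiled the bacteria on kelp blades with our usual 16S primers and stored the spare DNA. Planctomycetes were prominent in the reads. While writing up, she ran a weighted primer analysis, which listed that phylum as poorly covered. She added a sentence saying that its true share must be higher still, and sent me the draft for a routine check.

That sentence should wait, because the true share could be lower. Kelp lineages may amplify better than the other bacteria on the blade, whatever their database relatives score.

She should quantify Planctomycetes, the other major groups and total bacteria by qPCR in the spare DNA, then calculate read fraction divided by qPCR fraction. Allowing for replicate noise, values over 1 suggest inflation and values under 1 suggest loss. Shotgun reads can help resolve a serious disagreement. She should also recompute coverage from raw mismatch counts, which sometimes follow sequencing more closely than weighted scores.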